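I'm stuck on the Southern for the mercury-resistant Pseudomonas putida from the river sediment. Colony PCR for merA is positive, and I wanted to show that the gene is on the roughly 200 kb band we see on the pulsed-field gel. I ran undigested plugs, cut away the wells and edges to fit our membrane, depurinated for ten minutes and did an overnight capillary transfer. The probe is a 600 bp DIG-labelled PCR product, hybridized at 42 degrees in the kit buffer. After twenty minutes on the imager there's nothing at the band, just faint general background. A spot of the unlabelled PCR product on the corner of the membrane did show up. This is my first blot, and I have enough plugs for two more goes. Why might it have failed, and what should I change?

My best bet is that the merA DNA went out with the wells. In undigested plugs, the chromosome and often most large circular plasmid DNA stay there, so your visible band may be a different element or only a small linearized fraction. Colony PCR doesn't tell you where the gene sits.

Poor transfer or low sensitivity comes next. Your spot shows that the probe and detection work, but it bypassed transfer and probably held vastly more target than the band.

Before using more plugs, spot denatured genomic DNA (1000, 100 and 10 ng) and hybridize as before. If 100 ng is invisible, remake the probe, boil and chill it before use, and expose for longer. Your 42°C is reasonable.

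Then run untreated and S1-treated halves of one plug (about 5 units, 37°C, 20 minutes), with roughly 10 pg of merA product loaded late in the run as a transfer control. Keep the wells, using two membranes if necessary. After depurination, denature twice for 15 minutes in 0.5 M NaOH, 1.5 M NaCl, which is essential if you skipped it. Neutralize, transfer to charged nylon for 24 to 48 hours, crosslink, and restain the gel to check that the band left.

Signal at 200 kb in both lanes supports your assignment. If it moves from the well to 200 kb only after S1, merA is probably on a circle that has landed on your visible band and may be a separate plasmid. Another discrete S1 band suggests a different plasmid. Signal only in the wells and compression zone, even after S1, points to the chromosome. If it's still ambiguous, save the last plugs and get long reads.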